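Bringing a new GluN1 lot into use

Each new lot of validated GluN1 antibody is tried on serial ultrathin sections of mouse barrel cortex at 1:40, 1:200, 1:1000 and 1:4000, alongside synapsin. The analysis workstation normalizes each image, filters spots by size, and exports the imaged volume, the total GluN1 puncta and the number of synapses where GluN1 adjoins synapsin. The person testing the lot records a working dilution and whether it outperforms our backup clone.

1. Divide detected synapses by volume, and dilute only as far as this density holds. A hundredfold dilution can lose from half to nearly nine-tenths of detections.
2. Divide detected synapses by GluN1 puncta, but do not chase this fraction's peak. Puncta vanish on and off synapses alike, so overdiluted stains still look specific. Only a substantial gain justifies sacrificing density.
3. Compare clones mainly by fraction, because it changes little with dilution. Break ties by density.
4. Restain before trusting a small hump, because evidence on the curve's shape is thin.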